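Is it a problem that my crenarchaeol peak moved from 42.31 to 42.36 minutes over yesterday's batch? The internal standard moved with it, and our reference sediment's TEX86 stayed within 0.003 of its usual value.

No, that's fine. A shift of 0.05 minutes is three seconds, or about 0.1% of the retention time, which is ordinary drift over a batch. Small changes in temperature or mobile phase composition will easily do that.

The internal standard moved with crenarchaeol, so relative retention is intact, and 0.003 in TEX86 is within normal analytical repeatability, equivalent to roughly 0.2 °C. You can accept the batch without reruns or changes to the method. If you integrate automatically, just make sure the windows still capture the whole peaks.

For future batches, I would only investigate if one of these happens:

1. Retention keeps moving in one direction by several tenths of a minute. Make fresh mobile phase and allow longer equilibration, since normal-phase separations in particular are sensitive to solvent composition and traces of water.
2. Retention jumps around between injections. Look at the pressure trace, purge the pump and check for leaks.
3. The reference TEX86 leaves your control limits, or crenarchaeol starts merging with its isomer. Check the integration first, then the source for a changed ratio or the column for lost resolution.

Log the retention time, starting pressure and reference value with each batch so that a real trend is easy to spot, and carry on with the next set.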